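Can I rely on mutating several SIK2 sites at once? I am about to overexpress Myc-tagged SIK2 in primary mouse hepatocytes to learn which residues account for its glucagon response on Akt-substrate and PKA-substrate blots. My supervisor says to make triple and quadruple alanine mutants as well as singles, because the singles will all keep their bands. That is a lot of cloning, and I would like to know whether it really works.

Yes, it works in exactly this system. Each antibody detects several sites on the overexpressed protein, and mutating three or four together abolishes the glucagon-induced signal that single substitutions leave behind. A single mutant that keeps its band therefore gives you no reason to reject that residue. Pick the responsive sites by mass spectrometry of treated and untreated SIK2, and confirm them on endogenous protein with validated site-specific antibodies. Then make the combinations, run them beside wild type and the singles with and without glucagon, and keep the set whose induction, normalized to recovered SIK2, falls to background.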